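To judge how well an antibody marks synapses, microscopists count its spots in thin brain slices and ask what fraction lie in the right place. Dilute a good antibody too far and that fraction barely changes, although many synapses vanish. Other spots vanish too, possibly because of image processing. Any ratio can hide a loss when its top and bottom shrink together.

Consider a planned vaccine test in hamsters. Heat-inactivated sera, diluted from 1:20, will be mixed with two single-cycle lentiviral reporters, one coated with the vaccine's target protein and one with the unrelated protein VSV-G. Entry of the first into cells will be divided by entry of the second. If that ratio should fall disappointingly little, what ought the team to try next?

A booster is tempting, but here too both halves of a fraction receive the treatment. Target entry corresponds to the synaptic spots, and VSV-G entry to the total. If serum blocks both, a useful vaccine looks feeble. The resemblance is purely arithmetical, and this denominator can be swapped.

There is reason to look. On sparse evidence, ferret sera can block VSV-G nonspecifically, even after heating and receptor-destroying enzyme, whereas mouse sera appear not to. Nobody knows why, so hamsters need their own check.

The team should test VSV-G and an alternative coat, RdPro, against several pre- and post-vaccination sera at every dilution, plotting each separately against serum-free wells. They should keep a control that stays near 100%. If VSV-G dips, they should recalculate target entry against serum-free wells and judge specificity from the pre-vaccination samples.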